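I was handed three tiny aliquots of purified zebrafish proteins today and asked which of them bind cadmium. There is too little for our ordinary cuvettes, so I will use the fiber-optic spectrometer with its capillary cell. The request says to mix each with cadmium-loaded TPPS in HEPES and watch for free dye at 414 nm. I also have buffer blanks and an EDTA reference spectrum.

Before spending any sample, I need to consider where the dye goes after losing its metal. It can bind the protein, probably through its sulfonates, and shift toward 432 nm, where the starting complex absorbs. I could watch a real binder work and see almost nothing. A smaller cell won't change that chemistry, and the protein-free EDTA reference won't warn me.

So I need 0.1% SDS to keep dye off the protein. I'll make up 2 µM TPPS and 6 µM cadmium sulfate in 50 mM HEPES–NaOH at pH 8.0, wait for the 432 nm band, and then add the detergent. I'll use about 0.05 mg/mL protein and look for absorbance moving from 432 to 414 nm relative to a matching blank.

These conditions have been tried on very few samples, so I'll reserve material to scan with cadmium-free dye, with and without SDS. I'll also finish each reaction with EDTA. If 414 nm doesn't rise then, I can't trust a negative. Since SDS might damage a binding site, my calls stay provisional until we have enough for calorimetry.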